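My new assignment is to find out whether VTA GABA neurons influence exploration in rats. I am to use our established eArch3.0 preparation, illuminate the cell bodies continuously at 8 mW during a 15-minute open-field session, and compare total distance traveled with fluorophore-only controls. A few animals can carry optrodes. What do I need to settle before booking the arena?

Fifteen unbroken minutes of light is what catches my eye. In these neurons in restrained mice at 10 mW, eArch3.0's downstream effect dwindles over a minute, while eNpHR3.0's lasts thirty. Findings vary among labs, and moving rats need their own check. I will record responsive units, comparing early, late and post-light firing with light-off firing during similar movement. If suppression holds, we keep eArch3.0. If it fades or firing rebounds, I will try shorter exposures or put eNpHR3.0 through the same test. Either way, I will score early and late distance separately.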